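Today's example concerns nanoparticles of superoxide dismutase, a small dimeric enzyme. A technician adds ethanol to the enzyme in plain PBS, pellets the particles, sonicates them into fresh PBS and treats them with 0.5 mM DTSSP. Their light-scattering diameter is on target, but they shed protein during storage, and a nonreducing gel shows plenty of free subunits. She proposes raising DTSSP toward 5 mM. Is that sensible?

Ask yourselves where the protein is when it meets the crosslinker. If DTSSP is present during ethanol desolvation, a higher dose can produce larger particles, probably because it bridges clusters as they crowd together. In that case we would hesitate.

Her particles, however, have already formed, been collected and returned to aqueous buffer. No DTSSP is there during assembly, so it cannot affect that step. The ordinary reading holds: free subunits and leakage suggest too little crosslinking, and she should increase it.

She can split one redispersed batch among 0.5, 2 and 5 mM freshly dissolved DTSSP. Each portion gets an hour at 4 °C, followed by 15 minutes in 30 mM Tris at pH 7.4 and a wash. She then repeats the gel and storage test, and chooses a dose that stops shedding while retaining activity. As with any formulation change, she measures diameter again and confirms that reduction releases monomers. Her order of operations can stay as it is.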